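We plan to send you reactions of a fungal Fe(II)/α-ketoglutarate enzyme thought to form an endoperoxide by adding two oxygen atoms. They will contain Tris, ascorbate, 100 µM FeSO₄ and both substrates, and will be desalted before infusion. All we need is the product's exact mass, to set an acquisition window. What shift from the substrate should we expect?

Tris would ordinarily raise fears of ion suppression, but your desalting deals with that.

Your mixture does expose a fragile product to a reactive additive, which can change it before detection. Spare Fe(II) probably rearranges endoperoxides, which is why anyone seeking the structure should begin without added iron. For that to mislead you, though, your answer would have to depend on how the atoms are connected. You want only the mass, and the rearranged isomer has the same formula.

If the enzyme adds two oxygens as proposed, expect a gain of 31.990 Da whichever isomer reaches us. Keep your usual iron supplement, send the samples as planned, and we will centre the window on the measured mass.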